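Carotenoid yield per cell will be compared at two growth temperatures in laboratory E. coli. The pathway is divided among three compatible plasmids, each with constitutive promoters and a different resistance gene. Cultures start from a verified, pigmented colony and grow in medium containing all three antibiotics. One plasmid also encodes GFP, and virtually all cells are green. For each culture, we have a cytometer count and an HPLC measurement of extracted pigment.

Yield will be calculated as total pigment divided by the GFP-positive cell count for the same culture volume. This denominator would be misleading after transient co-transfection, where many marked cells fail to express the other plasmids and each plasmid needs its own reporter. Our cells instead descend from one working clone, and continuous selection maintains all three replicating plasmids. The usual count is therefore suitable. We will harvest at matched growth phases, calculate yield for each independent culture, and report the difference between temperatures with a confidence interval.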